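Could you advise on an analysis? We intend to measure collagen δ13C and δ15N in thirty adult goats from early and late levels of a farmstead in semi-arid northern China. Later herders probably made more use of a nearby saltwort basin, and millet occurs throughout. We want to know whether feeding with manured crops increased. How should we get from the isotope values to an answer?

Start with the change of pasture, because it means your groups differ in more than the practice you're testing. When an indicator has several inputs, a shift in an incidental one passes for a shift in the one you care about. Experimental evolution has this trouble: populations with many short-lived, unshared mutations score as less alike, even when their lasting changes are equally similar.

Saltwort is a wild C4 plant, so eating more of it could raise both isotope values in your later goats. You would then report manuring that never happened.

In your region, wild C4 herbs can exceed the C3 herbs beside them by around 2.3‰ in δ15N, or 1–5‰ depending on species. Not every lab finds this, so measure both within the same unmanured sites. Estimate each period's C4 fraction from δ13C, converting to nitrogen shares if the forages differ in nitrogen content. Multiply the change by your offset and subtract it from the δ15N rise, propagating the errors. If nothing clear remains, say that wild forage suffices, though fodder isn't excluded. A clear excess makes manuring a candidate, alongside drier or dung-enriched pasture.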